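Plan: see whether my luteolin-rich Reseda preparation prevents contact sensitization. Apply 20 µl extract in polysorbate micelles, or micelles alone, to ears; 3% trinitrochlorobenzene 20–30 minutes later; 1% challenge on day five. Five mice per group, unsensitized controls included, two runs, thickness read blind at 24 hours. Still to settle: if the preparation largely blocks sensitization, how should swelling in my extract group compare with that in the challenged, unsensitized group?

Let's split the swelling into two parts. A 1% trinitrochlorobenzene challenge causes some irritation in any mouse, and sensitized mice add a T-cell response on top. Blocking sensitization removes only that second part.

We should consider carryover at the challenge site. An ear painted with 3% hapten may still be thickened on day five, and any lingering extract effect could dampen elicitation. We avoid both by treating and sensitizing one ear, then challenging the other against its own prechallenge thickness. One small topical dose is unlikely to suppress the opposite ear five days later.

Could polysorbate alter hapten uptake? It could, but our micelle-only group receives the same surfactant and wait. As long as that group responds strongly, the vehicle cannot explain the protection.

So we expect the extract group to swell about as much as the challenged, unsensitized group, or slightly more, and much less than the sensitized micelle group. We should not expect zero swelling. As an illustration, increases of 20 µm in unsensitized mice, 120 µm with micelles and 35 µm with extract would mean 85% inhibition after subtracting the irritant background.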